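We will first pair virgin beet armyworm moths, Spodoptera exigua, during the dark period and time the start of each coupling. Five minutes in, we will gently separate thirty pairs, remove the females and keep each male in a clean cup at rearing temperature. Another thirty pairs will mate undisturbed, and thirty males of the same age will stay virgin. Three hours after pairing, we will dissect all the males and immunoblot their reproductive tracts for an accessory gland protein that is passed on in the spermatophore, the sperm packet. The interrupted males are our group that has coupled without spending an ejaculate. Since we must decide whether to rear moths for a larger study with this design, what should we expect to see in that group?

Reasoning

Five minutes is a small part of a moth mating that lasts roughly an hour, so the separated females will probably lack a finished spermatophore. But the blot measures what remains in the male, and an empty female does not guarantee a full male. In moths, the spermatophore is moulded from secretions arranged in order along the male duct and driven out by muscular contractions that begin early in coupling. Removing the female need not stop that sequence, and material that has moved down cannot readily be returned to storage.

The interrupted males then have almost three hours alone, longer than a whole mating takes. If ejaculation continues, they could extrude a partial or complete spermatophore, along with accessory secretions, and leave it in the cup. They would then have spent the protein without delivering it. Material merely shifted along the duct would still register in a whole-tract blot, so expulsion is what matters.

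Could resynthesis hide such a loss? Male moths generally need until the next night to prepare another full ejaculate, so three hours should restore little, and the undisturbed males will show how much depletion remains visible. Handling also sets the interrupted group apart, but gentle separation seems unlikely to destroy a large store of already secreted protein by itself. Age should not matter, since the virgins are matched.

My forecast is that the interrupted males are at real risk of being depleted, looking more like mated males than virgins. I think this more likely than not, although I am unsure whether five minutes commits every male. I would hold off rearing for the larger study and use this first run to test the group, inspecting each male's genitalia and cup for expelled material and comparing his blot with both reference groups. Only virgin-like levels with nothing expelled would justify calling these males unspent.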